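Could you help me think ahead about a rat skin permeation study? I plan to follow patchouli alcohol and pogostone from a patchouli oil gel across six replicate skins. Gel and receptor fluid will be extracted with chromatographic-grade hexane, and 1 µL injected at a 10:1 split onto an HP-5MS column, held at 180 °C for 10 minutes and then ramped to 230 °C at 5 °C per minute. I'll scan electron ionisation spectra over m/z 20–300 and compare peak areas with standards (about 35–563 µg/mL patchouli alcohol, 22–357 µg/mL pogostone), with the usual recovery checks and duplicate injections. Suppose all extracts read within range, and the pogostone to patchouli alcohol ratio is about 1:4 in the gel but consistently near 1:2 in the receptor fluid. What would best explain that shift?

Your ratio has doubled, so an analytical explanation must either lose half the patchouli alcohol or double the apparent pogostone. Extraction is the obvious candidate, but hexane takes up patchouli alcohol readily, whereas acidic pogostone can ionise and stay in neutral buffer. That would push the ratio the opposite way, and your recovery checks should reveal a twofold bias.

Receptor saturation deserves more thought. The compounds have almost identical masses, 222 and 224, but patchouli alcohol dissolves in water only to roughly tens of µg/mL. An in-range 1:2 extract contains at least 44 µg/mL of it. That could approach saturation if you use plain buffer and equal-volume extraction, but is much less worrying with a solubilising receptor or concentrated extracts. Keep receptor concentrations below about a tenth of solubility.

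The best explanation is real preferential passage of pogostone, with about twice the fraction of its applied dose reaching the receptor. The more hydrophobic patchouli alcohol tends to remain in the gel's oil phase and skin lipids, while pogostone passes more readily into the watery deeper skin and receptor. Patchouli alcohol still arrives in twice the absolute amount. Extracting the skin and residual gel would show where the rest was held.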